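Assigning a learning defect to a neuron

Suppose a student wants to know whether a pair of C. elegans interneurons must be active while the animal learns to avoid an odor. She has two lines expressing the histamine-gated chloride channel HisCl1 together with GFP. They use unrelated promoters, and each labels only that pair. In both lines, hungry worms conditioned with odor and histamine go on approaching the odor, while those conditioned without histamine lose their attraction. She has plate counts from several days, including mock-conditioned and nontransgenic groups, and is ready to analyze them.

The ordinary analysis is appropriate, and these two lines are enough for it.

Highly specific lines cause trouble when they leave learning intact. Other neurons may cover for the silenced cell, or the promoter may supply too little channel, so a negative result cannot exclude the cell. The remedy then is to keep a broader line that does impair learning, knock down HisCl1 in the candidate, and ask whether learning returns. Here, however, two independent specific drivers already produce the defect. There is no negative result to explain, and the student can proceed directly.

1. Record how often GFP appears in the pair in each line, and confirm that the assayed animals carried the transgene.

2. Arrange each line's data into four groups: buffer, odor, histamine, and odor with histamine. Check that all groups were deprived of food for the same time, washed three times, and tested on histamine-free plates. This schedule directs the silencing to the training period.

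3. Calculate a chemotaxis index for each plate as (worms at the odor − worms at the control spot) / total worms scored. Treat the plate as the replicate.

4. Run a two-way ANOVA for each line and examine the odor-by-histamine interaction. This term asks whether histamine changes the effect of conditioning.

5. Confirm that each line learns normally without histamine and is normally attracted after histamine alone. A failure of either control would make the defect uninterpretable. Nontransgenic animals should also learn on histamine.

6. Report the size of the effect in both lines. Their agreement carries the most weight, because unrelated promoters are unlikely to share the same undetected expression elsewhere.

If the interactions and controls hold, she should conclude that activity in this pair is needed during conditioning for normal learning. The claim applies to the odor and training procedure she tested.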